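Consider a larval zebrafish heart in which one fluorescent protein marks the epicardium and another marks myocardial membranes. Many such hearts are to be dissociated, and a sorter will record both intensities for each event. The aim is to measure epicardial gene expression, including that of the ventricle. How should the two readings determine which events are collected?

The customary rule accepts only events with the epicardial colour alone, which wrongly assumes that epicardial cells never show the other. A better rule follows from how the sample forms.

Let V and O be the numbers of ventricular and outflow tract epicardial cells. Some fraction f of the ventricular cells shows weak myocardial signal, for unknown reasons. Strict gating leaves V(1 − f). If outflow tract cells are unaffected, their share rises from O/(O + V) to O/[O + V(1 − f)]. No dependable value of f exists, so judge it from your own hearts.

Dissociation erases position, so locate the double positives first, by confocal imaging of intact hearts at the sorting stage. Then set thresholds with unlabelled and single-colour hearts.

If epicardium lacks the signal and double-positive singlets are rare, f is negligible and strict gating stands. If ventricular epicardium carries it, collect those singlets too. Since they could bring muscle RNA, screen for gross contamination by comparing epicardial and sarcomeric markers with cells bearing only the myocardial colour.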